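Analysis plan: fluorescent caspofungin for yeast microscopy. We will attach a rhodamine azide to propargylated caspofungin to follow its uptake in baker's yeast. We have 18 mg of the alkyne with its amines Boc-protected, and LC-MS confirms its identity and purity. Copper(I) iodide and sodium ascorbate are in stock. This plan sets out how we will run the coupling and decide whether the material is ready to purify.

The first reaction will include 2,2′-bipyridine. Despite Boc protection, ligand-free coupling can give no product, probably because caspofungin's clustered hydroxyl and amide groups trap the scarce copper.

We will dissolve the alkyne at 8 mM in DMF under argon with two equivalents of azide. As starting guesses, we will add 0.2 equivalents each of copper(I) iodide and bipyridine, premixed, and 0.4 equivalents of ascorbate. LC-MS after two hours at room temperature will determine whether to warm to 60°C.

Purification requires alkyne loss and a new, dye-absorbing peak whose singly and doubly charged ions match the summed reactant masses. We will then purify on C18 (10–90% acetonitrile in water, 0.1% TFA), deprotect with concentrated hydrochloric acid and isopropanol (1:3, two hours, room temperature), and repurify.

Evidence is thin and laboratories' results differ, so we will check by coupling the azide to a simple alkyne, ligand-free, with and without peptide. Inhibition by peptide will suggest trapping, while failure in both will implicate reagents or oxygen.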